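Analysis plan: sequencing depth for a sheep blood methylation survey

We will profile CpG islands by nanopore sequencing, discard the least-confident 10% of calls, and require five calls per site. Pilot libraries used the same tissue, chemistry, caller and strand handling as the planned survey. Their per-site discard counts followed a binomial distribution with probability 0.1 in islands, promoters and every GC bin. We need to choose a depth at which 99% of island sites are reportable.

We will use the standard random-thinning calculation. We will fit a negative binomial to unfiltered island coverage, multiply each candidate mean by 0.9 while keeping the size parameter, and select the lowest depth giving at least a 99% probability of five or more calls.

This approach underestimates losses when low-confidence calls concentrate at particular sites, in which case dropout has to be counted by genomic context. Our pilot's discards are binomial at a common rate, including in islands, so no extra allowance is needed.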